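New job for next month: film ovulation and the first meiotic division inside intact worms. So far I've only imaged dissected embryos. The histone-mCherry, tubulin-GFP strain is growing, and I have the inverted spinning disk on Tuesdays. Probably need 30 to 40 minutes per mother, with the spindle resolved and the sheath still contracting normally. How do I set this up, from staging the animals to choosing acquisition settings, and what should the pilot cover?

I'd use young adults lightly anesthetized with 0.1% tricaine and 0.01% tetramisole in M9, which stills the body while ovulation continues. Avoid azide, which stops it.

Pick L4s on Monday and keep them fed at 20°C for 20 to 24 hours. Anesthetize a few for 15 to 20 minutes, transfer to a 2 to 3% agarose pad, and gently add a #1.5 coverslip supported with Vaseline. Mount fresh animals hourly, since ovulation slows off food. If the drugs suppress contractions, try 0.1 µm polystyrene beads on 5 to 10% agarose.

Use a 60x silicone or water objective if available, at 20 to 22°C. In the nearer gonad arm, start when the oocyte beside the spermatheca begins rounding and tubulin enters its nucleus. Ovulation follows in about five minutes, and anaphase I roughly 10 to 15 minutes later. Try 9 to 12 planes, 1.5 µm apart, every 20 seconds, with 100 ms exposures at low power. Include the adjacent uterus in the frame and expect to refocus at ovulation.

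In the pilot, film about five mothers, plus brightfield-only controls to reveal light damage. Compare sheath contractions with undrugged animals using short brightfield bursts. Look for ovulations roughly every 20 to 25 minutes per arm, a spindle that stays within the stack, and normal polar body extrusion.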